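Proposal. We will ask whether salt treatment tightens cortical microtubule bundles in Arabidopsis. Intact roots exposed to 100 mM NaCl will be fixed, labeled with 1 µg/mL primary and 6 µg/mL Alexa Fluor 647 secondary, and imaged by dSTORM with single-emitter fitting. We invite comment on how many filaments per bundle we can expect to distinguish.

Review. The design asks for isolated molecular signals from a strongly labeled, crowded object inside tissue. Under those circumstances, signals tend to pile up and background rises, so the densest regions are measured worst.

Those regions are your bundles, and the walls compound the problem by requiring illumination that also excites out-of-focus dye. You may distinguish no filaments at all. Partial failure would undercount them, and could disguise any tightening as filament loss.

Secondary at 1-10 µg/mL can be incompatible with whole-root reconstruction. As the finding isn't universal, please add a preliminary titration to test it. Maintain 1 µg/mL primary, and compare your proposed secondary with 0.02, 0.04, 0.1 and 0.4 µg/mL in treated and untreated roots. Commit to the concentration giving the best precision without loss of continuity, plausibly 0.04-0.1 µg/mL, and promise counts only for filaments at least about 70 nm apart.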